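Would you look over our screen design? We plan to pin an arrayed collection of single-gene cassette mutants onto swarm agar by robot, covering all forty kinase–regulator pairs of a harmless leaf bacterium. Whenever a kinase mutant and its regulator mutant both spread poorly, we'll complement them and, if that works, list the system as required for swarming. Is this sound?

It is sound for finding candidates, but the final label needs another strain. Each single may retain an unpartnered protein, whose effects rescue cannot distinguish from lost function. One Burkholderia pair gives two defective singles and a vigorously swarming double, and any of your hits might do likewise.

For each hit, pin two independent double mutants beside both singles and the parent, and image before spreading saturates. List the system as required only if the double is defective and both genes rescue it. If it matches the parent, mark it dispensable under your conditions.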